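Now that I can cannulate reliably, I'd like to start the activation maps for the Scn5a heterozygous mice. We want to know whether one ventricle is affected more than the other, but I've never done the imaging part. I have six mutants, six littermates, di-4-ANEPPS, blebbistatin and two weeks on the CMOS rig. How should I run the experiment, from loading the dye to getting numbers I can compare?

I'd pace each ventricle directly and compare local conduction velocities within each heart. Spend two or three days practising on spare wild types, then run two study hearts daily, blinded and with genotypes interleaved.

Perfuse at 37 °C and 70 to 80 mmHg, record the ECG and stabilise for 15 minutes. Add blebbistatin to 5 to 10 µM, mixing it into warm buffer because it precipitates in cold. Once motion stops, give about 1 ml of 5 to 10 µM di-4-ANEPPS over several minutes through a bubble-free port. Excite near 530 nm and collect above 600 nm, illuminating only during recordings. Aim for at least 2 kHz and roughly 100 µm pixels, and photograph a ruler. The action potential appears as a fall in fluorescence.

Record sinus rhythm, then face each free wall towards the camera and pace its centre with 1 to 2 ms pulses at twice threshold. Use cycle lengths of 120, 100 and 80 ms, recording two seconds after at least 20 captured beats. Alternate which ventricle goes first. Finish within an hour and repeat the first recording, treating velocity drift above about 10% as suspect.

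Average ten beats, apply the same 3 by 3 smoothing throughout, and define activation at the steepest upstroke. Half-amplitude timing can make the thin RV look late, because its upstrokes may have a slow second phase, probably from the septum beneath. Inspect minimally filtered traces and check that your timing falls on the initial fast phase. Some bias can remain, so confirm a 1 to 2 ms RV lag at two-phase sites with unipolar electrograms before calling it slow conduction.

Fit longitudinal and transverse velocities, excluding the curved edges and roughly 0.5 to 1 mm around the electrode. Analyse your first practice heart that day, while you can still change the setup. If central pacing leaves too little tissue to fit, pace from the edge.

Your question is answered by the interaction between genotype and ventricle, most simply tested by comparing each heart's RV/LV velocity ratio between groups. Six per group will only reveal a fairly large difference, so report confidence intervals. A final challenge with 1 µM flecainide can expose a subtle deficit, but decide beforehand and give it to every heart.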